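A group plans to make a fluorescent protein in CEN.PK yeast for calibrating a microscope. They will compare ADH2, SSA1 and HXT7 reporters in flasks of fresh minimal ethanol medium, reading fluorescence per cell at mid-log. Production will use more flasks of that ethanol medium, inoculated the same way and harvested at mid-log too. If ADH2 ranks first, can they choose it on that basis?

A cell's fluorescence reflects the protein it has made, less what has been degraded or diluted by growth. After subtracting the signal from nonfluorescent cells, a screen therefore measures what each promoter delivers in that medium, with that culture history, at that sampling point. Its ranking predicts production when those conditions match.

They fail to match when a fresh-ethanol screen stands in for the late phase of a glucose batch. In CEN.PK in minimal medium, ADH2 is strong in the screen but stays weak once the batch has exhausted its glucose. That job calls for a production time course, with SSA1 and HXT7 tried first.

Here, production itself takes place on fresh ethanol, with the same vessels, inoculation and harvest phase as the screen. The cells never pass through a diauxic shift in that culture, so whatever weakens ADH2 after one has no bearing on the choice. The screen is simply a small production run.

Average the background-corrected readings across replicate flasks and rank them. If ADH2 leads, use it.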